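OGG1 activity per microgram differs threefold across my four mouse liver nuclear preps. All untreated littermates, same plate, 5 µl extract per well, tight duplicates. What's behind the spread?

I'd suspect the normalisation first. Loading 5 µl gives each well a different amount of protein, and dividing by micrograms only corrects for that if the response is proportional. Near the plateau, dilute preps look more active. Plot raw signal against protein loaded: similar signals despite different loads would largely explain your spread.

Then run four twofold dilutions of each prep, starting at matched protein concentrations and keeping the volume of extraction buffer constant. Compare slopes below about 20 to 30% cleavage.

- If the slopes agree, loading was the problem. Use one protein amount within that range from now on.
- If they still differ, check the protein measurement and nuclear purity. Blood and cytosol add variable amounts of protein, so repeat the assay with matched buffer blanks, look for pink extracts and blot for a soluble nuclear marker such as HDAC1 alongside GAPDH. Perfusing the livers and pelleting nuclei through sucrose should help.
- If purity matches, suspect activity lost during preparation, especially if it follows processing order. OGG1 is sensitive to oxidation, so work quickly on ice with fresh 1 mM DTT and protease inhibitors, and freeze single-use aliquots.
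- If cleavage stalls early or falls with more extract, and your substrate is immobilised without competitor DNA, DNA-binding proteins may be covering it. This can affect uracil excision and might apply to OGG1, so see whether 1 µg/ml herring sperm DNA in samples and standards restores proportionality.

Include a lesion-free substrate to catch nonspecific nucleases. Tight duplicates only vouch for the assay step, so prepare two pieces of each liver independently before blaming the mice.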